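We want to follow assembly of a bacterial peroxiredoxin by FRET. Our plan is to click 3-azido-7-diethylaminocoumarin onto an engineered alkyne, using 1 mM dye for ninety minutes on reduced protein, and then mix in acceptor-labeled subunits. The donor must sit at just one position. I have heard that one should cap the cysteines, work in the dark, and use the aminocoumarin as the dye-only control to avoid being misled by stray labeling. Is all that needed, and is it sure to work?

Yes, the problem is real. At millimolar concentration, azidocoumarin modifies a reduced bacterial peroxiredoxin within an hour, even when copper and alkyne are absent. And yes, the aminocoumarin is a workable control. It gives no labeling of cells by flow cytometry, although it has not been shown to beat the azide in the same assay.

Capping and darkness are not guaranteed. The adduct probably comes from the free thiol attacking the azide, and the oxidized protein seems to escape, but activation by light could give the same mass. Both precautions are sensible things to try, and this procedure will tell you whether they suffice.

1. Reduce and desalt a version of your protein that lacks the alkyne. Divide it among three tubes, and leave copper out of all of them.
2. Add 1 mM azide to the first, solvent to the second, and 1 mM aminocoumarin to the third. The third is your dye-only control.
3. Incubate in your labeling buffer, under your usual lighting, for ninety minutes plus any handling time before dye removal.
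4. Desalt and record intact masses, setting the deconvolution range to extend below the parent.
5. Search at +230.27 Da, assigned as dye minus N₂. Looking only for the whole dye at +258.28 Da would give false reassurance, because the side reaction leaves no adduct with its azide intact.
6. Search also at −32.06 Da, assigned as sulfur loss. Calibrate well enough to tell this from dehydroalanine at −34.08 Da.
7. If the azide tube has new peaks, repeat with capped thiols and foil-wrapped tubes, comparing against capped protein in solvent. Choose a removable cap, since peroxiredoxin assembly can depend on the state of the cysteines.

If the first test is clean, label as planned. Otherwise, build the reporter only under conditions in which the repeat shows that the extra peaks have gone.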